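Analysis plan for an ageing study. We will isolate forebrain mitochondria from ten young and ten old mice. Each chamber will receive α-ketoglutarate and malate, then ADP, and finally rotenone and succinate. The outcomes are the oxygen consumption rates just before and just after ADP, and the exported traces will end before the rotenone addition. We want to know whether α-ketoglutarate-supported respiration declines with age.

The starting substrates need attention when succinate rates are to be compared. In mouse brain mitochondria, α-ketoglutarate/malate leaves the subsequent succinate rate around 40% or more below that seen after glutamate/malate, even under rotenone, and a group difference can disappear. Here, both outcomes are recorded before rotenone and succinate enter the chamber. No succinate rate is analysed, and α-ketoglutarate oxidation is the process of interest, so the planned substrates are the right ones.

For each trace, we will average a stable interval before ADP and another after it, and divide both rates by mitochondrial protein. Technical replicates will be averaged to give one pair of values per mouse.

The primary result will be the old-minus-young difference in ADP-stimulated rate, with its 95% confidence interval. We will also report the pre-ADP rate and the respiratory control ratio, keeping the absolute values in view because two rates can decline together without shifting their ratio.

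We will run the protocol as written and interpret the result as the effect of age on α-ketoglutarate-supported respiration.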